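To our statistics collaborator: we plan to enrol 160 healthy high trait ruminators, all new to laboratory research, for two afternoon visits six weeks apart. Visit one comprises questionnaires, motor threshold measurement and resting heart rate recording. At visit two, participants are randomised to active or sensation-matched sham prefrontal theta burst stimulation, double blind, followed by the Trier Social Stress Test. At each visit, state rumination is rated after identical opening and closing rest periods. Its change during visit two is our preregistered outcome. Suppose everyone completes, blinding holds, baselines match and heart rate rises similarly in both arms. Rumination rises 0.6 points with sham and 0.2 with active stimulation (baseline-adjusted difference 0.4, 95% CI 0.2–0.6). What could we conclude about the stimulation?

You have a randomised comparison on a preregistered outcome, with a difference of 0.4 points and an interval comfortably clear of zero. Complete follow-up removes dropout as an explanation, and successful blinding with matched sensations makes expectation unlikely. Regression to the mean and familiarity from the first visit should affect both arms equally.

The harder question is what the 0.6 rise under sham represents. Between the ratings, participants receive stimulation, undergo the stress test and sit quietly. With a very short closing rest, they would have little opportunity to brood. With a long one, the stressor's effect might fade, yet rumination could keep climbing, because unoccupied time is itself an invitation to habitual ruminators. Your rest period may therefore produce some of the rise.

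That matters because everyone randomised was stressed. Stimulation could reduce rumination provoked by the test, or rumination that would have developed anyway, and give identical numbers. The heart rate increase shows arousal and argues against a large general calming effect, but it cannot tell us why people ruminated.

Timing also limits the interpretation, since one closing rating cannot separate a lower peak from faster recovery or a delayed rise. A scale ceiling worries me less, as it would tend to compress the sham increase and shrink your difference.

Fortunately, visit one has the same rests and ratings without the stress test. A similar rise there would undermine the assumption that the test drove the increase, while a flat profile would support it. That comparison is only suggestive, because visit one always comes first, and motor threshold measurement may unsettle newcomers.

I would conclude that active stimulation reduced the rise in state rumination across this session by about 0.4 points relative to sham, in healthy high ruminators. My one check would be to compare the sham group's changes across the two visits before calling that rise stress-induced. I am confident in the causal effect on the ratings, but the design does not establish that stimulation specifically buffers the response to stress.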